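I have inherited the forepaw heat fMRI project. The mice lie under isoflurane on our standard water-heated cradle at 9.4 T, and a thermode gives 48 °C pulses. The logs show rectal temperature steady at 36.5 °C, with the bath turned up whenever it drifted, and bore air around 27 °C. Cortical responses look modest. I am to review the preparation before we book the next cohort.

What did it take to hold that rectal reading? The mouse loses heat almost everywhere and gets it back through one patch of belly. Roughly, contact minus core temperature equals (heat loss − metabolic heat) / (contact area × conductance per unit area). In a cradle like ours, that patch could reach 44–47 °C while the back stays near 35 °C. Heat nociceptors start firing around 40–42 °C, so our baseline may already be noxious.

I need skin readings. I will calibrate thin fiber-optic probes inside the magnet, where some read several degrees low. With a mouse stable in the bore, I will measure beneath it over the pipes, at mid-trunk and at the front, plus back, scalp and air. Averaging would hide a hot spot, so each site stays separate.

If any contact exceeds about 39 °C, I want the mouse on a grid in an enclosure near 36 °C, with rectal, back and belly readings within 0.5 °C of target.

Belly heat might be suppressing the paw response, but that is untested. I won't promise bigger signals.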